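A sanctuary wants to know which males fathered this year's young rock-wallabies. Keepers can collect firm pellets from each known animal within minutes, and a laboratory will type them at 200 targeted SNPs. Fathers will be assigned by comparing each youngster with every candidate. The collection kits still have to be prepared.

Paternity comparisons need loci called in both animals. With L loci and independent missingness m, about L(1 − m)² remain.

Missingness depends on recovering the host cells coating each pellet. Freezing and later shaving can lose roughly two-thirds of loci, leaving a ninth shared. Washing can lose nearer a fifth, leaving about two-thirds shared.

Therefore, shake each fresh pellet, unbroken, in the kit's starting volume of lysis buffer. Discard the pellet, promptly freeze the wash at −20°C, and extract only that within a month. Support comes from one species, so check wallaby call rates first.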